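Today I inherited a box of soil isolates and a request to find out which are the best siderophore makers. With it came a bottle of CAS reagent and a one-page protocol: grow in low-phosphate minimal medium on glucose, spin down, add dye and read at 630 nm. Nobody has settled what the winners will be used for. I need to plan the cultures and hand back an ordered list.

What would a negative mean under this protocol? I couldn't tell an incapable strain from one that just produces poorly on glucose. Switching to succinate would leave me the same problem with different strains. So I need both, run separately and at the same time, with benzoate as a third if the shaker has room. Nothing gets rejected on one substrate.

I see why the phosphate is low, since it disturbs CAS, but I could be giving up more than half my titer. I don't know that for these isolates, so I'll try several at 70 and 7 mM and note growth and final pH. If 70 does better, I'll keep it and dilute supernatants and blank fivefold in water, provided the weak ones still register.

I'll wash the inocula three times, omit iron, and sample on days 3, 5 and 9. My number will be (blank − sample)/blank, within the linear range, converted against desferrioxamine B in equally diluted medium and multiplied by the dilution.

The list will show each strain's best titer and the conditions behind it, with close values grouped. Anything that barely grows, or is positive only on CAS agar, gets another medium first.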